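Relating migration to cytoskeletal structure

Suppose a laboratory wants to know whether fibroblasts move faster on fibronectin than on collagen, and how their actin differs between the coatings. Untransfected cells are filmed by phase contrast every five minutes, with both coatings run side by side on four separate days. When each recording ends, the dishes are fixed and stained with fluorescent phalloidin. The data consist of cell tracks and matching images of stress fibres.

Pairing actin images with speeds calls for caution when the probe is present while the cells move. Drosophila pupal fat body cells illustrate the risk. With Lsp2-Gal4, Utrophin-GFP slows migration and visibly reorganizes actin, whereas GMA-GFP changes speed without such clues, despite its established use there. LifeAct-GFP causes no significant speed change in that system, although other cells need their own comparison with and without the reporter.

These fibroblasts contained no actin probe during filming. Phalloidin does stabilize filaments, but it arrived after all movement had ended. The tracks can therefore be analysed in the normal way.

Check the tracks for errors and apply one minimum duration to both coatings. Obtain each speed by dividing distance along the path by time tracked. Average by coating within each day, take the fibronectin value minus the collagen value, and report the mean of the four differences with a paired confidence interval. Score the stress fibres blind to coating, and present them as the state of the cytoskeleton at the end of the recording.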